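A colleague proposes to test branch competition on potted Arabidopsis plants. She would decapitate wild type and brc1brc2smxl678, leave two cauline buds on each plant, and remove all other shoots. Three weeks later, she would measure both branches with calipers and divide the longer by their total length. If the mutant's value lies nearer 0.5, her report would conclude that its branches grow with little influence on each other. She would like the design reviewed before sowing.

Follow both branches daily from decapitation, and plot one against the other before drawing that conclusion. Three weeks could be long enough for a branch to finish elongating, and a last-day ratio cannot show what came before.

On cut stem explants of brc1brc2smxl678, a handover occurs within 10 days: one bud leads and stops, and then the second grows. The score there ends up intermediate despite the earlier dominance. Rooted plants will not necessarily behave like explants, but if they do, she could report branches as independent when they actually grew one after the other.

The revised protocol should run as follows.

1. Tag the upper and lower bud on every plant, and measure each at about the same time every day for the full three weeks.
2. Calculate the ratio only for plants with an active bud, and report their percentage separately. The explant threshold of more than 2.5 mm/day is a starting point for defining activity.
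3. Give each plant its own plot of upper against lower length, with a line through successive days.
4. Sort the plots by shape. A diagonal line indicates joint growth, a line beside an axis indicates dominance, and a line that starts beside an axis and then heads for the diagonal indicates a handover.

If handovers turn up, her question about influence calls for a further experiment. She could first try removing the leading branch early from some plants while sparing its leaf. If the other bud starts sooner than on plants that keep their leader, that favours inhibition. If it keeps the same schedule, that favours slow activation of the bud itself.

I recommend sowing with the daily measurements added. Without handovers, she should use the final ratio as planned. With them, she should report ratio and plots together and stop treating a low value as evidence of independence.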